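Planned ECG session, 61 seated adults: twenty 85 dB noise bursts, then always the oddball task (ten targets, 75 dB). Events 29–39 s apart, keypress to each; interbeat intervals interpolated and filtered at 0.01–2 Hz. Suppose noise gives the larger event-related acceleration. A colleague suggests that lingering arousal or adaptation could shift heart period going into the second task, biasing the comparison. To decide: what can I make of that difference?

Your signal begins as a brief autonomic change on top of a resting heart period, so it helps to follow those two parts separately. Both enter the interbeat intervals and survive interpolation. At the 0.01 Hz high-pass, however, a steady offset and drift over several minutes are largely removed, while responses lasting seconds pass through. Your 29–39 s spacing also lets each response mostly subside before the next. The shift your colleague describes is therefore largely left behind before you compare amplitudes.

A different resting level could still scale the response itself. As a rough example, a 30 ms shift on an 850 ms heart period is under 4%, and would be expected to alter response size by a similarly modest proportion. That matters only if your difference is slight, and you can check it against the unfiltered pre-event intervals.

Habituation of the response would also survive filtering. But it tends to be steepest over the first few presentations, so your twenty-burst average already includes many habituated trials, and a new sound and task should restore some responsiveness. Comparing late noise trials with the oddball targets would show whether the opening bursts carry the effect. Both tasks include a keypress, so the motor contribution is broadly shared.

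You can reasonably read the result as a larger event-related acceleration to the noise bursts than to the targets in this protocol, with a baseline shift an unlikely explanation. Report the fixed order, and avoid attributing the difference specifically to aversiveness, since loudness, sound type and task also differ.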